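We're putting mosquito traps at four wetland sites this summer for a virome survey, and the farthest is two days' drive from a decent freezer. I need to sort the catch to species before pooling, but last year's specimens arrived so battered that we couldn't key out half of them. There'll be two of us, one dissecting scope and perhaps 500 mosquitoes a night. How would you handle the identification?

I'd identify them on site each morning, while they're fresh, and put the finished pools straight into a charged liquid nitrogen dry shipper. That way, nothing has to survive the drive looking like a mosquito. Five hundred is manageable for two people who know the local fauna, but allow four to six hours.

Some of last year's damage may have happened in the traps. Collect at dawn, use traps that hold the catch upstream of the fan if possible, and keep the mosquitoes alive in a cool box with a damp towel until you need them.

- Knock down about 50 at a time by chilling or with dry ice. Sort in a dish over a cold pack, lined with dry paper because condensation obscures scale patterns.
- Have one person remove bycatch, group lookalikes with a hand lens and label tubes, while the other confirms identifications under the scope. A one-page guide to the expected species saves a lot of keying.
- Pool up to 25 females by species, site and night. Keep blood-fed females separate, since they carry host material, and clean forceps with bleach, water and then ethanol between pools.
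- Give difficult specimens a minute, then photograph and tube them individually for COI barcoding from a leg. Label cryptic species by complex, as some need a specific PCR.
- Pin a few good vouchers of each species from every site.

If you can't get a dry shipper, dry ice works well for shorter trips. Budget roughly 3 to 5 kg a day plus a reserve, and carry it outside the passenger compartment. With no cold chain, crush identified pools in DNA/RNA Shield, accepting that this rules out virus isolation and particle enrichment. Use the same preservation at all four sites so that they remain comparable.

Rehearse at the nearest wetland first. If you can't keep up, identify a fixed random subsample and freeze the rest between tissue layers in rigid containers.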